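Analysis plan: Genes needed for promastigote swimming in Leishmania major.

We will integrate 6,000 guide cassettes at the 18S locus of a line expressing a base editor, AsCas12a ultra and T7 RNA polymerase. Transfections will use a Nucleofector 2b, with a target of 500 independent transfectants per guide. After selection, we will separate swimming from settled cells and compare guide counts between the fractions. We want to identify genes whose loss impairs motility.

A hasty hit list would mistake chance differences among a few founding clones for motility effects. We therefore need three million founders, which would be laborious with routine Tb-BSF transfections.

Construction will start with the Lonza Basic Parasite kit protocol. In L. mexicana it outperforms Tb-BSF about twentyfold and reaches around 1%. Neither figure is established for L. major, which integrates less efficiently in Tb-BSF, so a pilot will set the scale.

Each kit cuvette will receive 10⁸ cells in 100 µL of kit reagent, plus 10 µg of linear donor and 10 µg of T7-driven crRNA-4 template in 20 µL of ultrapure water, followed by one X-001 pulse.

Pilot cells will be plated immediately at limiting dilution for selection. We will calculate efficiency as −ln(proportion of empty wells) ÷ input cells per well, and cuvettes as 3,000,000 ÷ (10⁸ × efficiency). A rate of 0.2%, for example, would require 15.

We will sequence the starting pool and exclude poorly represented guides. Because roughly a fifth of L. major clones are expected to carry multiple guides, we will call a gene only when independent guides agree.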